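Find almost no apolipoprotein F on the "bad cholesterol" particles in archived plasma, and you might decide that the donors had little there. In fact, this protein gradually comes loose during months at −80 °C, and real differences between people can vanish with it.

Heart researchers face a quicker surprise. They soak phosphate-free troponin, a regulator of contraction, into muscle overnight in the cold, yet can end up with more phosphate than expected. Enzymes remaining in the tissue probably add it. In each case, a supposed pause allows changes that can conceal a real effect.

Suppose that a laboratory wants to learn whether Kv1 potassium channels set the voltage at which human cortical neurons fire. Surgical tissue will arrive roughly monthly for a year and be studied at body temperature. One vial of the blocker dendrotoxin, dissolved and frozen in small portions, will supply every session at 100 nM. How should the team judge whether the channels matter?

The pause here belongs to the blocker, which will wait far longer than the tissue. If it changes, as the plasma and troponin do, later neurons could seem indifferent to Kv1 block, and scarce samples would yield a false negative.

The resemblance supplies no mechanism, but dendrotoxin has been reported to lose potency within weeks despite proper freezing. The evidence is modest and the reason unknown.

The team should buy smaller vials and use each within about four weeks of dissolving. A null from older stock calls for a fresh repeat or a positive control in rodent cerebellar nuclear neurons. Even there, firing threshold falls only 1.5 to 4 millivolts, so the voltage between spikes should be matched before and after toxin in every comparison.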